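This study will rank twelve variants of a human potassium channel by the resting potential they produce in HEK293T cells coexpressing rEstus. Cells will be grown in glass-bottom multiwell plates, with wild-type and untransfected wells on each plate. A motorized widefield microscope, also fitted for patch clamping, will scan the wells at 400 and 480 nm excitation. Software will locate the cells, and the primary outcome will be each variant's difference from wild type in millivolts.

**Pixel selection.** The main analytical decision is to measure a thin peripheral ring on each cell. Ordinary filled masks would capture internal spots that are prominent at 400 nm and weak or missing at 480 nm. The resulting drop in F480/F400 would be read as depolarization on a membrane-based curve, and could be mistaken for reduced channel function. Every ring will therefore be inspected in both channels, and arcs with overlapping spots or poor membrane localization will be excluded.

**Acquisition.** Wells will be imaged at 23 °C in pH 7.4 buffer, with excitation at 400/10 and 480/10 nm and detection at 525/50 nm. Each field will receive six paired exposures of 1 s per wavelength. The opening pair will be discarded to allow the ratio to steady, and the remaining pairs averaged.

**Ratio.** One final mask per cell will serve both wavelengths, giving R = (F480 − background480)/(F400 − background400). Background will be determined for each field and channel, because the low F400 signal is easily distorted.

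**Controls.** Untransfected wells will be scanned with unchanged settings. Spots confined to expressing cells will be masked. If equally bright spots appear in untransfected cells, autofluorescence will be subtracted as well. Since rings have not been shown to outperform filled masks, we will compute both ratios. Agreement will mean that either is acceptable, whereas lower filled-mask ratios will mean that only rings are used.

**Calibration.** Cells clamped at known voltages on this microscope will undergo the same acquisition and ring selection. We will fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)] to obtain the maximum ratio, range, midpoint voltage and slope factor.

**Outcome.** Voltages will be calculated as V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], with cells near either plateau tallied separately as outside the dependable range. We will summarize ring-derived voltages by well and rank the variants against wild type on the same plate.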